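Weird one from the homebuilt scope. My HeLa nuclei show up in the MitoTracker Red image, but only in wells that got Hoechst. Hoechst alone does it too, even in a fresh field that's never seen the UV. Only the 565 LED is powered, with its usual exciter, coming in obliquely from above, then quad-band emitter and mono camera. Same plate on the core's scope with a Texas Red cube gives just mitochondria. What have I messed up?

My bet is violet-blue leakage from your 565 LED. These usually use a blue chip to pump a phosphor, and any short-wavelength tail getting past the exciter can weakly excite Hoechst. Your quad-band passes that emission, which the mono camera can't distinguish from red. The core's Texas Red cube blocks it.

Check that the exciter is single-band and sits square to a collimated beam, with no gaps around it, because blocking deteriorates at steep angles. Then image a Hoechst-only well with a roughly 500 nm longpass added after the LED, ideally colored glass, which tolerates angle. If the nuclei vanish, leave it in.

If they persist, switch the LED off to check for excitation by daylight or room lights. Either way, a single-band red emitter should remove them.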